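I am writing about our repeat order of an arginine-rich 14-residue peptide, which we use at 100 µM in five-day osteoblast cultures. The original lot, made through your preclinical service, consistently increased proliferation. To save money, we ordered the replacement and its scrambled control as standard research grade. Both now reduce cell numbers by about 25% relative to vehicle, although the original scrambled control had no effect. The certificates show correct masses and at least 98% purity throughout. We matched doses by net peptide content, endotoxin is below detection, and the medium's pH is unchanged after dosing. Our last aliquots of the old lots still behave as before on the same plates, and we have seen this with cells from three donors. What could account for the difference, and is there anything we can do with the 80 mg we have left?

The likeliest cause is residual trifluoroacetate (TFA). Research-grade peptides usually come as TFA salts, whereas preclinical lots are often exchanged to acetate or chloride. Arginine-rich peptides carry several counterions each, so both could deliver enough to inhibit osteoblasts without affecting reported purity or pH.

Your 80 mg should be recoverable:

1. Check the lots' salt forms, then test sodium trifluoroacetate at 0.1 to 1 mM, alone and with the old peptide.
2. Dissolve 5 mg at 1 mg/mL in 10 mM HCl and freeze-dry, three times, then once from water. Treat the scramble identically.
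3. Remeasure peptide content and retest before converting the rest.

If inhibition persists, check TFA removal by fluorine NMR, then ask us about repurification. For future orders, specify the original salt form.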